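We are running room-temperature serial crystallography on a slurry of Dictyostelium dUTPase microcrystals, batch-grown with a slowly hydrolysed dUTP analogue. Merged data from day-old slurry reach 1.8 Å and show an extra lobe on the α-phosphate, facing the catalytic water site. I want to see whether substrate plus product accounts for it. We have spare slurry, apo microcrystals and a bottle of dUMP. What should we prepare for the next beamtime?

Set aside that same slurry to finish reacting, adding no analogue, and collect it as your product reference. Sample several ages until omit maps show only the monophosphate. Product born in the crystal can keep its new oxygen on the attack axis without ordered metal or leaving group, whereas bottled dUMP may relax and leave your lobe unfilled. Build the aged pose from omit density and refine it with substrate, occupancies summing to one. Support comes from a single enzyme, so also collect a dUMP soak and compare both poses with the lobe.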